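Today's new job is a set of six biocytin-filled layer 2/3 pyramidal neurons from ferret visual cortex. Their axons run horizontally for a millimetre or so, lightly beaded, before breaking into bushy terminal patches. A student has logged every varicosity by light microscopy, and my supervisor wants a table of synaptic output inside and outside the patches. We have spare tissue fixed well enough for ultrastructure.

Those lightly beaded runs catch my eye. In superficial pyramidal cells of cat V1, nearly half the swellings on such links contain mitochondria without vesicles and make no synapse, whereas cluster boutons nearly all do. Counting one synapse per bead could almost double my outside-patch column.

I will tally patches and links separately, note bead sizes and the cutoff, and multiply each tally by its own synaptic fraction. The cat values, about 1 and 0.55, are only placeholders, even with links varied from 0.4 to 0.7. They are thinly supported, and both my species and my label differ.

So the spare tissue goes to calibration. I will pick labelled beads of every counted size from both compartments in several cells, then follow each completely by serial electron microscopy, looking for vesicles and a postsynaptic density. Each fraction is synaptic beads divided by all beads examined, compared across cells before pooling. If boutons often make several synapses, I will use mean synapses per bead instead. None of this measures synaptic strength.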